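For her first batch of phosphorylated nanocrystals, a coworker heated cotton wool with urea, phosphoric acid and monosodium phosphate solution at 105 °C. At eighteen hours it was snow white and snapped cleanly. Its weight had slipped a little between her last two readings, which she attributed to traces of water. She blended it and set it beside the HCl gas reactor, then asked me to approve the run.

Weights keep slipping after such mixtures dry because urea, and then its labile products, slowly decompose. Her cotton is therefore undercured, and room-temperature HCl would probably blacken it immediately and for good.

I would withhold approval until she resumes ventilated heating at 105 °C and plots mass over initial dry solids. The curve should flatten near 1 − (urea mass / initial dry solids), usually after two to three days. She should then let the powder regain ambient moisture and confirm that a small portion resists blackening before committing the batch.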